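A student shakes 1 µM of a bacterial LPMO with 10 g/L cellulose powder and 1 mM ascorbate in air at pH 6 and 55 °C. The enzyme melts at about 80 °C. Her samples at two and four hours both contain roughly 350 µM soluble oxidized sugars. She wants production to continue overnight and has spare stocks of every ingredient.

Question 1: Must the ascorbate be gone?

No. At roughly one per cleavage, soluble products explain only 35% of it. The enzyme can fail first, even well below its melting temperature.

Question 2: What should she try first?

She should add 1 µM fresh copper-loaded LPMO alone to one portion, comparing it after 20 hours with portions given nothing, ascorbate, or both reagents.

Question 3: Why not simply replenish both?

Extra ascorbate can decrease yield, probably because excess peroxide damages the new enzyme. It belongs only if it beats enzyme alone.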